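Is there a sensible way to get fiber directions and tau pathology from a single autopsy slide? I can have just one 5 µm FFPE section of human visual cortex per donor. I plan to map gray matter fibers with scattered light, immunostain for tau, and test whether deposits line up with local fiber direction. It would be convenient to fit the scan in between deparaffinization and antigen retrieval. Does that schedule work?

Gray matter fiber directions that are measurable in paraffin disappear into noise after xylene in at least some thin, unstained human brain sections, and visual cortex is one place where this happens. White matter directions persist. Your schedule could thus give you a respectable-looking scan with meaningless cortical angles, hiding any real relationship with tau.

Move the scan to the very beginning. Put the waxed slide on the instrument and lower the exposure until the image is below saturation, as it will be much brighter than a cleared slide. Then dewax, retrieve and immunostain normally. Register the tau image to the fiber map using vessels and tissue edges, and compare each deposit's long axis with the surrounding fiber direction.

Scanning after staining is also an option. H&E and Luxol fast blue each restore some cortical directions, though perhaps only a portion. Whether your tau protocol does likewise is something you would have to test by rescanning. With only one section per donor, take the fiber map in wax and use that for your alignment test.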